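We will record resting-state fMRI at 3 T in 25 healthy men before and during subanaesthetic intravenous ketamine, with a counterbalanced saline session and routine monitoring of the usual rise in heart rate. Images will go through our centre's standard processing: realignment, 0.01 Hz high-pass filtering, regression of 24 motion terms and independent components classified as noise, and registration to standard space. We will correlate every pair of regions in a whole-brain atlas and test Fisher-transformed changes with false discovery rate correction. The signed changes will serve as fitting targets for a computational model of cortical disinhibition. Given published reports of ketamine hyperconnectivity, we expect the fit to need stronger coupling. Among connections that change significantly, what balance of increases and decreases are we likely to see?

A correlation measures the share of two regions' fluctuations that they have in common. It does not directly measure activity or synaptic coupling, so the expected sign depends on what ketamine does to shared and local variance, and on what survives processing.

Hyperconnectivity can arise from widespread signal changes, including those caused by motion, breathing and circulation. Ketamine can alter all three, and saline does not reproduce those effects. Here, however, motion terms and noise components are regressed out, while the filter removes slow infusion-related drift. Several sources of apparent increases are therefore reduced, and an expectation of hyperconnectivity need not carry over to this pipeline.

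Component cleaning also assumes that noise and neural signals are separable. During an infusion that changes physiology and brain activity together, some shared neural variance may be removed too. Conversely, spatial components capture truly global fluctuations poorly, so some respiratory inflation could survive. With no global signal regression, nothing forces increases and decreases to balance.

The remaining question is what disinhibition does to slow neural fluctuations. It can raise firing and fast local activity while disrupting the slow, coordinated activity that dominates resting correlations. For illustration, shared and local variances of one unit each give a correlation of 0.50. Reducing the shared part by 30% gives 0.41, while raising the local part by 30% gives 0.43. Neither requires weaker synapses. A broad shift of this kind would also make the significant results lopsided, because thresholding selects mainly from one tail.

The best expectation is therefore mostly decreases, possibly overwhelmingly so, with a minority of increases, although the design cannot fix a percentage. Such a result should be read as reduced synchrony in the cleaned signal, which could pull the fit towards weaker coupling even if the cortex is disinhibited.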